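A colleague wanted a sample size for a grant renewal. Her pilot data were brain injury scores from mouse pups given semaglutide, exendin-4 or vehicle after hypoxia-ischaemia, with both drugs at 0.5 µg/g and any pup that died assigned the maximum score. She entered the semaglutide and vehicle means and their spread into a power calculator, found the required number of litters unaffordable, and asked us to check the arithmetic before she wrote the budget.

The calculation treats the pilot difference as a small benefit buried in noise, but it may be a large benefit offset by harm. In injured neonatal mice, that semaglutide dose can bring on hypoglycaemia quickly, sustain it for a day or more and increase deaths, even though the same dose of exendin-4 is tolerated. Low glucose aggravates the lesion, and each death enters her average as the worst possible brain. More litters would only estimate that mixture more precisely.

She should tabulate deaths and survivors' scores by arm, then budget for a preliminary stage. It should measure glucose in injured pups of every arm at baseline, 30 minutes, 2 hours and 24 hours. If levels fall, she should compare vehicle with single doses of 0.25 and 0.5 µg/g, each with and without oral glucose, beginning at 2 mg/g and verifying correction. Masking is likely but rests on slight evidence, and these arms will test it.

The main experiment should then be powered for a regimen that keeps glucose normal without extra deaths, against an equally supplemented vehicle group.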